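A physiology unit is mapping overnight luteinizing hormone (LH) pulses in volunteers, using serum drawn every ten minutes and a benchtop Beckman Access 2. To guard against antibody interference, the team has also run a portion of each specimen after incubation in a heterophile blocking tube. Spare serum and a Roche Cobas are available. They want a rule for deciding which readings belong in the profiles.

The natural first move is to keep the treated readings, assuming that treatment only subtracts error. Consider how each reading arises.

Write untreated Access LH as U = bL + I, where L is the Cobas value, b is ordinary platform bias, and I is interference. Treatment gives T = bL + I′ + A, where I′ is remaining interference and A is signal the tube adds, possibly through its mouse antibodies binding the assay's anti-mouse particles. Therefore:

T − U = A − (I − I′).

The difference measures removed interference only when A is negligible. Usually it is, but in a substantial minority of sera it multiplies LH by 2 to 40, enough to imitate a pulse. No constant can correct that.

To isolate A, run both portions on both instruments, alongside several clean controls. Estimate b from untreated pairs and the coefficient of variation (CV) from replicates. Two readings contribute noise, so flag changes exceeding 1.96 × √2 × CV. Reject rises confined to Access, and build profiles from untreated values that agree after allowing for b. Investigate the rest. Evidence on frequency is limited, so count your own doublings.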